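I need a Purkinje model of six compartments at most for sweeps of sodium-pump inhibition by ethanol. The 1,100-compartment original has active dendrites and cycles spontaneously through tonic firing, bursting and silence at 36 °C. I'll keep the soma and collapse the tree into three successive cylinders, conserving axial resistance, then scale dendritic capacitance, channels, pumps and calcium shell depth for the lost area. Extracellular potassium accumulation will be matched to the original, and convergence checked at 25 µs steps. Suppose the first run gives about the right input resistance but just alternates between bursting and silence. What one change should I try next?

Losing tonic firing while keeping bursts and silence would tell me that the slow cycle survives, but that the dendrite fires calcium spikes as soon as the cell becomes active. I could probably stretch out a tonic phase by adjusting pump density, except that the pump is what ethanol will act on, and tuning it would build my repair into the result. I would rather find what the reduction altered.

Calcium handling is an obvious candidate, since boosted current density pouring into an unchanged shell would exaggerate every transient. But I am scaling shell depth along with the currents, so that should cancel. Faster potassium buildup could also bring bursting forward, yet that is being matched to the original, and the convergence check covers a time-step artifact. None of those gives me a good reason to move a parameter.

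The electrical separation between soma and excitable dendrite is less secure. In the full tree, calcium channels lie along many paths of different lengths, so branches feel somatic activity unequally, and those still below threshold load those approaching it. Three cylinders make large portions of that membrane depolarize together. Conserving axial resistance in the collapse does not guarantee the same transfer of spikes and plateaus to those lumped channels. Nor does correct input resistance, which describes a small, steady perturbation seen from the soma. My reduced dendrite could therefore be recruited by somatic firing that the original tolerates for a whole tonic phase. Weakening that drive should let the soma fire alone until the slow changes bring the dendrite to threshold.

I would next raise the axial resistance between the proximal cylinder and the two beyond it, starting with a doubling and changing resistivity so that membrane totals stay fixed. I think this is the best single move, though only somewhat better than even to work, because isolation can also favor dendritic spiking. I'll keep it only if tonic firing returns with phase durations close to the original's.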